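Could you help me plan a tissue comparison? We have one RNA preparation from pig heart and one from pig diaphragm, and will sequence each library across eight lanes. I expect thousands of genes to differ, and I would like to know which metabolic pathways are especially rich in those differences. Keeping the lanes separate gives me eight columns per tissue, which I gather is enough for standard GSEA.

The standard run would permute your sixteen lane labels, but having enough columns does not make that test trustworthy. Lanes are technical replicates, whose median dispersion is usually under 0.005. In simulated counts at 0.01 or less, sample permutation with signal-to-noise scoring reports many pathways that contain only an ordinary share of changed genes. The same failure has not been demonstrated in real libraries, but yours will probably lie in that range, so I would proceed as follows.

1. Load the lane-level counts into edgeR, remove barely expressed genes, normalise, and run estimateDisp with tissue in the design. Take the median tagwise dispersion. If you are reading the biological coefficient of variation, square it first.

2. If the median is no higher than 0.01, sort all retained genes by a signed heart-versus-diaphragm statistic. Run GSEAPreranked with "classic" scoring and 1,000 permutations. This is the choice that matters most, as it discards score magnitudes and permutes genes.

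3. Should the median come out unexpectedly higher, try the standard analysis on about 100 random sets sized like your pathways, and redraw them a few times. Use it if hardly any reach FDR < 0.05. If lots do, use the ranked analysis in step 2.

4. Test the pathways you intend to pursue with camera, setting inter.gene.cor to NA so that it estimates correlation within each set. Correlated genes are liable to cause false calls under gene permutation, so the ranked route is not certain to do better overall on real data.

5. Describe the findings as differences between these two preparations. Conclusions about pigs in general need more animals.

For your lanes, set up unweighted preranked GSEA as the main analysis, and follow up the metabolic pathways that camera also supports.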